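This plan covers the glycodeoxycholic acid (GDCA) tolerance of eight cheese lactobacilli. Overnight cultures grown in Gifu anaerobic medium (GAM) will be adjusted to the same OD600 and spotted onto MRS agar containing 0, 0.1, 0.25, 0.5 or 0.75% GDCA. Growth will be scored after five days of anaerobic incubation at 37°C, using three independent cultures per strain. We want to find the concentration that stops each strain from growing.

We will use the full concentration range and read minimum inhibitory concentrations (MICs) in the standard way.

GDCA dosing needs adjustment when liquid GAM cultures are sampled repeatedly, because at 0.1% they can stiffen into a solid over time. That observation has little documentation, so such assays start at 0.05% with hourly flow checks over the six hours. Taurodeoxycholate, despite its shared core, can stay at 0.1%, like glycocholate and taurocholate. Here, however, cells meet GDCA only on agar. The GAM precultures contain no bile salt, and their OD600 is read before exposure, so no measurement requires a GDCA culture to flow.

For each replicate, we will first confirm growth on the GDCA-free plate. The MIC will be the lowest concentration with no visible growth, and white precipitate alone will not count as growth. Strains growing on every plate will be recorded as having an MIC above 0.75%, and those inhibited at every dose as 0.1% or below. We will report each strain's median and range.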